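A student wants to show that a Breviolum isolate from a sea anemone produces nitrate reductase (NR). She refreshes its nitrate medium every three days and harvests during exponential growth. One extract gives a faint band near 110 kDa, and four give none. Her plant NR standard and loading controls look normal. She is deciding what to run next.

The telling detail is that these cells never ran short of nitrate.

**1. What do her blank lanes mean?**

They probably reflect low abundance, which is common in replete Symbiodiniaceae. They do not demonstrate failed blotting or absent nitrate reduction. A tiny enzyme pool might sustain growth, although that explanation is untested.

**2. How can she obtain a dependable band?**

She should starve the cells and then restore nitrate. After saving replete material, she keeps at least three exponential cultures nitrogen-free for four days and samples them. She splits each into 500 μM nitrate alone, 500 μM ammonium and no nitrogen, under roughly 150 μmol photons/m²/s. She harvests at three and six hours, processing without delay. A new isolate needs a pilot to check this schedule.

**3. What would count as success?**

The background-corrected 110 kDa signal, divided by cytochrome f near 32 kDa, should rise reproducibly with nitrate above the baseline and controls. Peptide competition or mass spectrometry would confirm its identity, but would not show that it is active.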